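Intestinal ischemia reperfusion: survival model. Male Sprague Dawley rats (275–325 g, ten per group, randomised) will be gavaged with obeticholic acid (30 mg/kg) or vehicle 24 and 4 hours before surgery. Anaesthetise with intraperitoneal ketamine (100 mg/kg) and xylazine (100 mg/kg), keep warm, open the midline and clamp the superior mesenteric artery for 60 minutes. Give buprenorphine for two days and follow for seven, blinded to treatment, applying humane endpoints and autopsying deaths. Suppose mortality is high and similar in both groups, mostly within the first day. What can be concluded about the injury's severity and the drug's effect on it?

The obvious reading is that 60 minutes of superior mesenteric artery occlusion causes severe, rapidly fatal injury and that obeticholic acid fails to protect against it. An hour of occlusion can certainly kill rats within a day through bowel necrosis and shock. However, this reading requires the deaths to have been caused by the intestinal injury.

The anaesthetic undermines that assumption. Xylazine is normally combined with ketamine at about 5–10 mg/kg in rats, so 100 mg/kg is ten to twenty times the usual dose. Alongside 100 mg/kg ketamine, it would be expected to cause profound bradycardia, respiratory depression and prolonged unconsciousness, and could kill many animals without any clamp. Reperfusion shock and buprenorphine would add to the depression, and warming would not prevent it. Deaths would cluster during surgery and the following hours, which fits the supposed result.

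Both groups receive the same overdose, but that does not rescue the comparison. A shared cause of death that the drug cannot prevent pushes both groups towards the same high mortality and hides any intestinal benefit. Randomisation and blinding cannot correct this. Autopsy helps little, since clamped bowel will look injured whatever killed the animal, and there is no sham group to reveal anaesthetic mortality.

Do not run the protocol as written. Check whether the figure is a transcription error for 10 mg/kg, and agree a corrected regimen with the veterinarian, such as ketamine at 75–100 mg/kg with xylazine at 5–10 mg/kg, or isoflurane. Add sham-operated rats, confirm that they recover, and pilot the clamp duration before comparing treatments. If animals have already been used, check the dosing records and whether they ever regained consciousness.

At the stated dose, anaesthetic overdose is the leading explanation for the early deaths, and the result establishes neither the severity of the injury nor whether obeticholic acid protects.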